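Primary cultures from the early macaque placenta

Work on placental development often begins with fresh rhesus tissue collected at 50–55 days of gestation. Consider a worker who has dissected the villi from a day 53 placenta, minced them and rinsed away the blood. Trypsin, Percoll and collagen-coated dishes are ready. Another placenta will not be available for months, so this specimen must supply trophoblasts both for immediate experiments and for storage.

The working stock should come from the fourth through eighth digests. It is natural to stop sooner for fear of releasing the stromal core, but the opening digests tend to contain debris and few cells, which attach and freeze badly. Fewer than half may have the desired phenotype. Later digests can be far richer and more than nine-tenths pure after separation and plating.

Carry out all digestion at 37 °C.

1. Incubate the villi without agitation for 10 minutes in 0.1% trypsin, then for 10 minutes in 0.2%.
2. Agitate them for 30 minutes in fresh 0.2% trypsin. Reserve these first three harvests for comparison only.
3. Perform five further 30-minute digests under the same conditions. After each, allow the tissue to settle, remove the supernatant and add serum to 10%.
4. Pellet and combine these five harvests, and pass the suspension through gauze and nylon mesh.
5. Centrifuge for 20 minutes on a 30%/65% Percoll step gradient and wash the interface cells.
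6. Seed them on collagen or freeze them in 10% DMSO.

Process the early pool in parallel, and after 24 hours of culture co-stain both pools for cytokeratin 7 (CK7), vimentin and nuclei. Count 100–200 cells per field. Percentage purity equals 100 × (CK7-positive cells − double-positive cells) / total nuclei and should reach 90. The subtraction matters because the chief early impurity is an unidentified population bearing both markers.

This schedule rests on one laboratory's work, and the ideal cutoff is unknown. When the enzyme lot, strength, timing or gestational age changes, assess each round separately for purity, yield, attachment and survival after thawing. Harsher opening digests may advance the useful window of 50–200 cumulative minutes. Falling yield or rising numbers of vimentin-only cells mark the endpoint. If the gradient is omitted, still collect the late rounds, but establish their purity by staining.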